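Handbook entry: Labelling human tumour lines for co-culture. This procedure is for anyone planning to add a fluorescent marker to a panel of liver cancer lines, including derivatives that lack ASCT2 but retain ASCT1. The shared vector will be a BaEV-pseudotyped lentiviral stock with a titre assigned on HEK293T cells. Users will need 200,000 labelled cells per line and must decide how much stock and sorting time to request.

A request based on the tube's titre could greatly overestimate the yield from ASCT2-negative lines. In HEK293T, BaEV entry through human ASCT1 is hundreds of times weaker than through ASCT2. That is known for overexpressed, GFP-tagged receptors and alpharetroviral vectors with a shortened envelope tail. Its size is not established for tumour lines, endogenous ASCT1 or lentiviral stocks, so check for it here.

1. **Choose VSV-G for ASCT2-negative lines when labelling is the only aim.** It does not depend on that receptor. Continue below only if BaEV is needed.
2. **Test the actual target before requesting bulk stock.** Give one reporter preparation at MOI 0.1, 1 and 3 to the target, its ASCT2-positive parent and, ideally, an ASCT1/ASCT2 double knockout. Include mock and VSV-G wells to reveal false positives and general resistance.
3. **Analyse at least 100,000 cells per sample on day 3.** Smaller flow counts estimate rare positives poorly.
4. **Compare titres below saturation.** Saturated wells hide differences. If titres agree, dose from the target's value. If both envelopes perform badly, investigate cell health or a general block. If only BaEV does, change envelope or continue. The result measures the shortfall and leaves its cause open.
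5. **Try spinoculation at MOI 3, 1,200×g and 23 °C for 2 hours.** In HEK293T it raises entry several-fold while leaving most of the deficit. It also raises background, which you should subtract using identically handled double knockouts.
6. **Estimate the sort.** Divide 200,000 by the corrected positive fraction and by recovery. With 1% and 50%, the input would be 40 million cells. You may instead try expanding a small sorted population and rechecking marker and receptor expression. These are unproven workarounds.
7. **Do not accept fusion as a substitute.** Overexpressed human ASCT1 can give abundant fusion with little vector entry.

Request bulk BaEV stock only for lines whose measured fraction makes the work affordable, and use VSV-G for the rest.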